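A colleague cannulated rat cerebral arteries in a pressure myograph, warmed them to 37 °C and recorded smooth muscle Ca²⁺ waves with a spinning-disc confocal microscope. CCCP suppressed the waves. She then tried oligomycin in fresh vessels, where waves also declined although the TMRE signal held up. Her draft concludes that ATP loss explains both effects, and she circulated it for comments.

The preserved TMRE signal deserves attention. Polarized mitochondria with a blocked synthase have a reduced respiratory chain, which favours reactive oxygen species (ROS). Those can inhibit waves themselves, while CCCP could reach the same endpoint through depolarization.

The draft chiefly needs an antioxidant arm. She should apply vehicle, 1 µM CCCP or 1 µM oligomycin (20 minutes) in the presence and absence of 10 µM MitoTEMPO. Wave inhibition, 1 − after/before, should be compared between arms by animal, using Welch's test if unpaired. She should also follow total ROS, since superoxide imaging alone can be falsely reassuring.

Waves that persist under oligomycin plus MitoTEMPO would undermine a requirement for mitochondrial ATP synthesis. If CCCP's effect also eases, ROS may underlie both. Continued inhibition despite controlled ROS would call for an ATP measurement.

She may yet be right. Reports are inconsistent, and the oxidative explanation rests on unpressurized arteries at room temperature. She needs to determine the rescue in her own warm, pressurized vessels.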